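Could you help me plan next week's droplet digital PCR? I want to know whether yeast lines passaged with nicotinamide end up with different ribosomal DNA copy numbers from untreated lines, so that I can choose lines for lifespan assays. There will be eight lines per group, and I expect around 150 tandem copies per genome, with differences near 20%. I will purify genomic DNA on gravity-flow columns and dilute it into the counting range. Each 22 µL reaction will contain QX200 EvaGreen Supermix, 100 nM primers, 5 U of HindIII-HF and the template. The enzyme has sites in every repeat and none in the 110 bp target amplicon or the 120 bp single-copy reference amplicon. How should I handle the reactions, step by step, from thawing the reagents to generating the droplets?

What must happen before the droplets form? I need the tandem repeats cut apart, because linked copies enter one droplet and count once. Gravity-flow columns preserve long DNA, so incomplete digestion could lower the estimate, and differences in shearing could mimic a 20% effect.

Is the enzyme suitable? It cuts every repeat and spares both amplicons, and HindIII-HF works in this supermix, so I see no need for a separate digest and cleanup.

Will it cut during ordinary setup? It may at room temperature, but I would not count on that if the reactions stay on ice until loading. Cutting after partitioning is too late, since the fragments remain trapped together. Would deliberate warming do harm? The polymerase is hot-start and the enzyme has little star activity, so I expect not.

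Can both assays share a well? I would separate them, because 110 and 120 bp products may be hard to distinguish with EvaGreen. That also lets me dilute the repeat template a further 50-fold, leaving a manageable 150/50 = 3-fold difference.

What would I do, then? I would thaw the supermix and primers at room temperature, vortex and spin them, and keep the enzyme cold. I would prepare one master mix per assay, adding enzyme last, then dispense it and add well-mixed template to reach 22 µL. Next I would seal, mix thoroughly, spin and incubate all reactions at 37 °C for 20 minutes. After letting them return to room temperature, I would load 20 µL per sample well without bubbles, add 70 µL of EvaGreen droplet oil to each oil well and generate droplets.

How sure am I? I am fairly confident this will separate the repeats. My one check would be to incubate duplicate reactions from one line for an hour, extending the incubation for all lines if its copy number rises.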